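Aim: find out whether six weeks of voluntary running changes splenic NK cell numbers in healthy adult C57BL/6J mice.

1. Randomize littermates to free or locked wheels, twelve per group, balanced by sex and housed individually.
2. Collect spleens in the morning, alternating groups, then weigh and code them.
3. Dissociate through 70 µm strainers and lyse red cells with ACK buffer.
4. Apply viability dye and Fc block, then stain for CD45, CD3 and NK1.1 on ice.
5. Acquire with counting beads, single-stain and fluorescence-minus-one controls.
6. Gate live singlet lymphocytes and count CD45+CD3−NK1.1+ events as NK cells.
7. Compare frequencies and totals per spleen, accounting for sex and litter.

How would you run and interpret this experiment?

Your count depends on NK1.1 marking the same cells in runners and controls. C57BL/6J mice carry the allele recognized by the usual antibody, so the marker suits this strain. NKT cells and some activated T cells also express it, but the CD3 gate removes them, while Fc block and the viability dye limit nonspecific staining. Healthy running mice give little reason to expect enough NK1.1 loss to hide cells.

ILC1s do fall inside your gate. That would matter considerably in liver or gut, but in healthy spleen they are a small minority beside conventional NK cells. They would have to change dramatically to mimic a substantial NK shift, so extra markers are not necessary for this question.

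NK frequency could rise simply because B or T cells decline, and spleen weight could change with blood content. Bead-based totals per spleen separate both from a real change in NK number. Straining and ACK lysis lose some cells, but NK cells release readily without enzymes, and alternating collection with coded processing should spread those losses evenly.

The previous night's running could also redistribute NK cells. However, adrenaline-driven mobilization largely settles within hours, mice do most of their running early in the dark phase, and both groups are sampled at the same time of day. Any remaining effect is part of living with a wheel, which is what you are testing. Individual housing and locked wheels match the groups for isolation and cage contents.

I would go ahead as planned, and I am fairly confident the design answers your question. Read totals per spleen as the main result, with frequency as context. A frequency shift with steady totals probably reflects other lymphocytes, whereas a change in totals supports an effect of running on the splenic NK pool, without establishing altered killing capacity or whole-body numbers.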